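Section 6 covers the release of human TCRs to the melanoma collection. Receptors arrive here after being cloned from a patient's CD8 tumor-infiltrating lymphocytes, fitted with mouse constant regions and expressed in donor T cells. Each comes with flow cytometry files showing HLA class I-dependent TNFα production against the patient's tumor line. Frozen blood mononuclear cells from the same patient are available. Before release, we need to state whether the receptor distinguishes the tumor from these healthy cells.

1. **Make CD107a the main readout, with TNFα beside it.** Healthy cells may display enough antigen to cause degranulation but too little for clear cytokine production. Simply repeating the tumor assay could therefore pass a self-reactive receptor.
2. Use CD8-positive effectors. Their own coreceptor suits HLA. Mouse CD8α and CD8β are added only for work on mouse MHC.
3. Set each candidate and several irrelevant TCRs against medium, tumor and dye-labeled blood cells, both newly thawed and cultured. The dye keeps the patient's T cells out of the analysis, and culture may alter what the targets present.
4. Dilute a known peptide across HLA-matched blood cells and test its cognate TCR. The case for CD107a rests on limited experience with mouse receptors, so find both detection limits in this system. One high dose cannot reveal them.
5. Include fluorescent anti-human CD107a when mixing the cells, since the protein surfaces only briefly. After one hour, add brefeldin A to retain cytokine and monensin to protect internalized fluorescence.
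6. Harvest at five hours and stain for viability, CD8, mouse TCRβ constant region and intracellular TNFα. Select live, dye-negative, CD8-positive cells bearing the introduced receptor, so that untransduced cells do not dilute the response.
7. Subtract background separately for each marker, using the greater of the candidate's medium value and the irrelevant TCR value on matching targets. Baselines differ, so fold-change limits do not transfer.
8. Flag a receptor if either marker on healthy cells repeatedly exceeds background by three standard deviations of the negative controls. **Negative TNFα never overrules positive CD107a.** Check faint responses by HLA class I blockade or deletion.
9. Release a receptor as provisionally tumor-specific only with both markers negative and valid controls. Blood cannot represent every organ, and a flag does not itself demonstrate toxicity.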